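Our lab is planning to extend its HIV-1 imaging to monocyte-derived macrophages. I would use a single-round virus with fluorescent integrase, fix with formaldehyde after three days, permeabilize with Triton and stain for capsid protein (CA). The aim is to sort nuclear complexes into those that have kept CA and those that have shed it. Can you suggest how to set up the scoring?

Antibody signal on a nuclear complex reflects only the CA that is accessible, so a dim spot may have shed nothing. What it takes to uncover the protein depends on the cell. HeLa-derived cells need either PF74 or methanol, while SupT1 and activated CD4+ T cells need a 2-hour PF74 pulse plus methanol. Macrophages can show nuclear CA without the drug, yet PF74 exposes masked CA in them too, so a few bright spots wouldn't vindicate your plain stain.

Give 15 µM PF74 for the final hour. Follow with 4% formaldehyde for 15 minutes, 0.5% Triton X-100 for 10 minutes and ice-cold methanol for 10 minutes. As this cell type is new to you, also prepare wells with drug only, methanol only and neither. Measure CA within spots defined by integrase, and check against DMSO that PF74 hasn't reduced their number per nucleus.

Reserve drug-free cells for location, capsid integrity and DNA exposure, all of which PF74 can alter. If methanol alone matches the combination, score with methanol alone. Otherwise, keep PF74 in the protocol.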